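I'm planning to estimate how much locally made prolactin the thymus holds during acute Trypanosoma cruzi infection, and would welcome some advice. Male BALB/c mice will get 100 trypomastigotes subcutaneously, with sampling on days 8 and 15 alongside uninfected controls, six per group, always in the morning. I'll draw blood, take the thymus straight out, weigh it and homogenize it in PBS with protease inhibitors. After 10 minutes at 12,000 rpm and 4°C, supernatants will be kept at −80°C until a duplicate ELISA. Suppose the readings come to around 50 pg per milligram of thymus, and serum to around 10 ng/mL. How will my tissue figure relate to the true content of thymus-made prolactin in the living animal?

An ELISA detects prolactin regardless of where it was made, and an unperfused thymus contains some pituitary hormone in its blood and interstitial fluid. Your serum value lets you estimate how much.

Serum at 10 ng/mL contains 10 pg per microlitre, and a milligram of tissue occupies about a microlitre. If blood makes up roughly 5% of the organ, it contributes at most 0.5 pg per milligram, or 1% of your reading. Even allowing a fifth of the tissue to be fluid at the full serum concentration gives only 2 pg. For circulating hormone to dominate, the whole thymus would have to concentrate it severalfold above serum, which is unlikely given the sparse prolactin receptors on thymocytes.

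Your 50 pg per milligram should therefore be a reasonable estimate of soluble, thymus-made prolactin, with blood-borne carryover adding only a few percent, and perfusion is unnecessary. Report it both per milligram and per whole thymus, using the weights you are already recording, since the organ shrinks during acute infection.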